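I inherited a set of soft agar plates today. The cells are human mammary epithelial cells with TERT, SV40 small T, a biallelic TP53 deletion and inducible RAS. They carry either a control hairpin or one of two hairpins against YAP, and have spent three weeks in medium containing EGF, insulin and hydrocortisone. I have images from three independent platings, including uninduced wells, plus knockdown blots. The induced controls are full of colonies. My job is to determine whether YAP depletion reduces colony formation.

A steady supply of EGF, insulin and hydrocortisone can allow mammary cells of this kind to form colonies even while p53 is intact. That matters when the comparison is between having and losing p53, because a high background can bury the difference. For that question I would consider three supplement-free days at the start, with RAS on.

Here, though, every line has both copies of TP53 deleted. There is no p53 restraint for the medium to conceal. Abundant control colonies are what I should expect, and they give me room to detect a decrease. I will use the plates as they are.

I will code the images, fix a diameter threshold, and calculate colonies per cell seeded. After averaging replicate wells, I will compare each YAP hairpin with its control, treating each plating as one biological replicate. The uninduced wells will show how much growth depends on RAS. If both hairpins deplete YAP and consistently lower the counts, I will report reduced colony formation in complete medium in this p53-null background.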